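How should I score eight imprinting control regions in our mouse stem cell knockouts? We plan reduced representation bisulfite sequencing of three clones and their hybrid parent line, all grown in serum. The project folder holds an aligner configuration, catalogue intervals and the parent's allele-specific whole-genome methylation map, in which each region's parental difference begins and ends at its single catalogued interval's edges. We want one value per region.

The easy route is to keep whatever overlaps the catalogue, which means discarding data unseen. Such filters cost something whenever real cases lack the qualifying property. In drug screening, keeping only receptor models that reproduce a ligand's crystal pose can throw away the best performer.

For that to happen here, imprinted CpGs would have to lie between or beyond the intervals, where strict overlap would drop them and understate loss. But the parent's map already shows where the two alleles differ, and all eight intervals match. There is no imprinted stretch outside them to recover.

I'll use ordinary overlap with the coordinates as supplied. I'll keep CpGs with at least 20 reads in every sample, calculate percent methylation for each, and average by region.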